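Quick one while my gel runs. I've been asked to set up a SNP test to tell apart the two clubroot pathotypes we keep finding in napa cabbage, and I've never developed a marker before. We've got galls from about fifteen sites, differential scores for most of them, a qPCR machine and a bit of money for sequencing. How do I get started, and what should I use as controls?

Start by sequencing isolates of known pathotype to find SNPs that consistently separate them. Pick four or five of each from different sites, with clear differential scores, and reserve the rest for validation. Ideally, use the very galls or inoculum that were scored, since field populations are often mixed.

Purify resting spores by filtering and sucrose centrifugation to reduce host DNA, then order 150 bp paired-end Illumina sequencing at roughly 50-fold pathogen coverage. The genome is only about 25 Mb, but allow extra for contaminating reads. Ask the provider to map to the Plasmodiophora brassicae e3 reference and call variants, keeping mixed calls. If money is too tight, Sanger sequence published polymorphic loci first.

If many SNPs show both alleles, purify your references. Propagate on susceptible canola, digest fresh galls with cellulase and pectolyase, and raise each isolate from the spores in one intact, washed host cell. These usually infect well and are nearly pure, but confirm by sequencing (about 1% mixed SNPs or less) and rescore them, since their pathotype can differ from the gall's.

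Choose five to ten SNPs in single-copy regions with conserved flanks, and check them against the cabbage genome. I'd order KASP assays, provided your machine reads FAM and HEX. High-resolution melting is cheaper if you have the software, but handles mixtures less clearly.

On every plate, include sequence-confirmed DNA of each pathotype, a 1:1 mixture, healthy cabbage root DNA and water. A general P. brassicae qPCR will show whether failed calls reflect too little pathogen DNA, and 1:9 and 9:1 mixtures will test detection of the minority type.

Finally, test the reserved samples blind and keep two or three markers, because a SNP may track local ancestry rather than virulence.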